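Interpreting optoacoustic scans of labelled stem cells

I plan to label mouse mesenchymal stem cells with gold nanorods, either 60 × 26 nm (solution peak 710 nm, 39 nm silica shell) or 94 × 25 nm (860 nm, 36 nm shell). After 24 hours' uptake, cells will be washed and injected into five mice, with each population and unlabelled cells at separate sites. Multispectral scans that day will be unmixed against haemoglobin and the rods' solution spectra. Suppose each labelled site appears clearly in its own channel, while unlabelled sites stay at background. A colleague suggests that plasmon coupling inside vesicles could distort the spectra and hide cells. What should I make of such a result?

The rods pass from the medium into endosomes, where they are packed closely. Bare rods would couple there, broadening and shifting their spectra. Strong coupling, however, needs gaps smaller than roughly a rod's width, about 25 nm. Even when these shells touch, the gold cores remain 72–78 nm apart, so coupling should be weak.

The shells could dissolve, but they would have to lose most of their thickness in about a day. Some etching is plausible, whereas that much is unlikely. Washing removes most free rods, and same-day imaging leaves little time for division or transfer to host cells, so the signal should still belong mainly to the injected cells.

At unmixing, severe distortion would weaken the assigned signal or spill it into the other channel, especially from 710 towards 860 nm. Clear, separate signals with blank unlabelled sites argue against that.

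The result can therefore be taken at face value: the shells preserve the spectra well enough to detect and distinguish both populations using solution references. Coupling is unlikely to be hiding an appreciable share of the cells, although the scan does not establish their viability or the minimum detectable number.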